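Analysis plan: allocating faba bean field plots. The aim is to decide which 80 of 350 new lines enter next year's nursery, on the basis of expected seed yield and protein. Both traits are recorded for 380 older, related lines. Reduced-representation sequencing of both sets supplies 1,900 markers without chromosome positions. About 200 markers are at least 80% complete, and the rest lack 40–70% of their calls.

Nearly nine markers in ten are heavily incomplete. A strict filter would discard most of the information, and this is the range where multivariate imputation tends to outperform mean substitution most.

**Imputation.** All 730 lines will be processed jointly, without phenotypes. From a mean-filled start, each marker's observed calls will be regressed on the other markers with a 100-tree random forest, in ascending order of missingness. Gaps will receive fractional predictions. Sweeps will end after ten, or when sum((new − old)²)/sum(new²) first grows, in which case the prior sweep is retained.

**Decision rule.** Forest filling, mean filling and the 200-marker subset will be compared by GBLUP predictive correlation on shared, repeated folds, for each trait and within subpopulations. This is necessary because gains vary and may be absent.

Masked-genotype R² will disqualify no method, even at a median near zero. It measures recovery of single calls, while prediction draws on relatedness pooled across the genome.

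**Allocation.** Each trait's best pipeline will score the candidates, and the top 80 on the program's selection index will receive plots.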